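You might dismiss a gene-editing design for Plasmodium knowlesi because its repair template matches DNA kilobases from the cut. That would be hasty. Many surviving parasites are edited, probably because they lack the usual end-joining repair available to other organisms. A benchmark can mislead once you leave the group that set it.

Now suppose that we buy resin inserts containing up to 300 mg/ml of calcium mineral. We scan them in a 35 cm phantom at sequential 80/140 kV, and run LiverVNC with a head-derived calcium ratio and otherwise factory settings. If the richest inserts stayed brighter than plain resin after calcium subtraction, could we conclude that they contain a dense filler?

Ask whose behaviour our benchmark describes, because it will be imposed on whatever we measure. Iodine is our "other organisms", and calcium is our parasite. The software adjusts for size by iodine's amount, which is too much for calcium. That alone leaves roughly 125 HU in the richest insert and understates concentration by a fifth. We could be accusing the supplier wrongly.

Would split-filter scans settle it? No, at this size they can saturate bright or dark. And you can't guess the size trend, since the ratio can go up sequentially and down with the split filter. So measure the low-against-high-energy slope on known standards at two sizes. Enter the 35 cm value, turn the iodine correction off, and select fat and resin as basis materials. Filler-free inserts should then come within about 7 HU of plain resin.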